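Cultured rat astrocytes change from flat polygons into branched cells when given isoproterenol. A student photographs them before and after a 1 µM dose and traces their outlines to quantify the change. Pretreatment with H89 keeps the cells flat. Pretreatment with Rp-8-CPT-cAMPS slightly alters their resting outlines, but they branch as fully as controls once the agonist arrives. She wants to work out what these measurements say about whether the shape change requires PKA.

Any response measured under an Rp antagonist reflects a contest between the drug and cAMP for PKA's regulatory subunits. H89 competes with ATP and takes no part in that contest.

Let Ka be the cAMP concentration giving half-maximal activation, I the antagonist concentration and Ki its inhibition constant. Ignoring cooperativity, the active fraction of PKA is

f = [cAMP] / ([cAMP] + Ka × (1 + I/Ki)).

Setting f to half its drug-free value and solving for I gives

IC50 = Ki × (1 + [cAMP]/Ka).

Thus, raising cAMP from well below Ka to nine times Ka demands about ten times more antagonist. A drug can work at rest and fail after stimulation, so attributing the result to H89's other targets is premature. Four steps follow.

1. Most importantly, reduce the competitor. Hold the antagonist constant and titrate isoproterenol downward, including a three- to fourfold cut and going further if the dose is still saturating. Use a dose at which vehicle cells clearly branch.
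2. Since the drug shifts resting shape, subtract each treatment's own unstimulated baseline. Roundness, 4 × area/(π × major axis²), provides a score.
3. Since the equation depends on actual cAMP, image cAMP and PKA biosensors every ten seconds. Receptor coupling is an unreliable substitute: Gi-coupled CXCL12 signaling raises cAMP in CEM T cells, partly through calcium. BAPTA-AM (20 µM, 30 minutes) tests for a calcium contribution.
4. Bypass the contest with cell-permeant Ht31 (20 µM, one hour) and its inactive control at full stimulation. It displaces anchored type II PKA regardless of cAMP.

PKA contributes if its activation precedes branching, the antagonist works at the weaker dose, and Ht31 agrees. Report both doses, and until then call the question unresolved. The approach rests mainly on T cell pharmacology, with competition inferred, so check whether the PKA biosensor escapes inhibition at 1 µM. If astrocytes branch while PKA stays suppressed, turn to H89's other targets.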